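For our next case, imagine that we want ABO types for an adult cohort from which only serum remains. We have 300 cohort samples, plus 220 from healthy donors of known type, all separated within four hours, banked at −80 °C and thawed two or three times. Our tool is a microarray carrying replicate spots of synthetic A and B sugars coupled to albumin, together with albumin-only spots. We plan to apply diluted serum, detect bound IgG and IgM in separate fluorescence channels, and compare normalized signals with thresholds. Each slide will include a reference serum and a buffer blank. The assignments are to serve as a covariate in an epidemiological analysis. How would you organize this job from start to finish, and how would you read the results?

We rely on the fact that adults make antibodies against whichever A or B antigens they lack. Might thawing have damaged those antibodies? To change a type, it would have to erase a clear signal or create a sugar-specific one. IgG and IgM lose little binding over two or three thaws from −80 °C, far less than the natural variation between people, and our known donors were handled the same way, so the thresholds already absorb any small loss. We can use the sera as they are.

We first split the 220 donors into training and validation sets, each covering all four types, and distribute them randomly among the cohort samples across slides. We run everything at one dilution, check the blanks, take the median of replicate spots, subtract the albumin-only signal and normalize each channel to the reference serum. We then set anti-A and anti-B thresholds on the training set, expecting IgM to be informative across types and IgG to be strongest in group O. With the thresholds fixed, we measure accuracy in the validation set and classify the 300 cohort samples. We repeat borderline samples, leave unresolved ones unassigned and carry the measured error rate into the epidemiological analysis.

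We read anti-B alone as type A, anti-A alone as type B, both antibodies as type O, and neither as type AB.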